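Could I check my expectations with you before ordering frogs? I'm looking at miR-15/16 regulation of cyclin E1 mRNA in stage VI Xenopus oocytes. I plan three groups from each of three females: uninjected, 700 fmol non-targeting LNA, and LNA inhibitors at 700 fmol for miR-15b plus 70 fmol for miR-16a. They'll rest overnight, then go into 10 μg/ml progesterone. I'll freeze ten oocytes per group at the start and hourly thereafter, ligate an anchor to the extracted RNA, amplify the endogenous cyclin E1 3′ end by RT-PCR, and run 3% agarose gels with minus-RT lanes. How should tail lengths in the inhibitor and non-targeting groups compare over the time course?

Cyclin E1 mRNA is stored with a fairly short tail in stage VI oocytes, and its cytoplasmic polyadenylation elements drive extension after progesterone. Your PCR product should therefore move from a compact band to a higher smear in every group. If miR-15/16 helps keep the message repressed and its tail short, blocking those microRNAs should let extension start sooner.

Could that much LNA shift polyadenylation generally and mimic this? The injection or oligonucleotide load would have to affect the inhibitor group differently from the non-targeting group. Both get the same chemistry, injection and overnight rest, and 770 versus 700 fmol is only a 10% difference, so any such disturbance should be shared. Your uninjected oocytes will show how large it is. Females can differ by hours in their response to progesterone, but each supplies all three groups, so you can compare timing within each frog.

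A 3% gel should resolve gains of a few tens of nucleotides, and hourly samples should reveal an advance of about an hour or more, although I can't predict its exact size.

I'd expect similarly short tails at the start, perhaps slightly longer with the inhibitors, and the non-targeting group should then track the uninjected one. The inhibitor group should lengthen its tails earlier, giving longer products at intermediate times, with the gap narrowing as the controls mature and catch up.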